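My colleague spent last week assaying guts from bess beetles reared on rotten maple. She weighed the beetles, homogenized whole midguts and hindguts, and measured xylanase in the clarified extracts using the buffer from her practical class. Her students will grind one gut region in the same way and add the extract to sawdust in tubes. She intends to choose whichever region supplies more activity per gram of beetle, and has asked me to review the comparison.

Her comparison suits its purpose. Whole segments can mislead when the question is where a living insect digests swallowed wood. In the midgut, the peritrophic membrane keeps particles away from epithelial enzymes, so a homogenate can credit that region with activity that probably never reaches the wood. Answering that question calls for assaying contents and walls separately.

Here, however, the wood is sawdust in a tube, and the students will add an extract of the entire segment. No membrane stands between the extracted enzymes and their substrate. Enzyme released from the wall is as available as enzyme from the lumen, and leaving it out would understate the yield.

She should proceed as planned. For each extract, she should multiply the blank-corrected rate of sugar release by extract volume over assayed volume, then divide by the mass of the beetles used. She can compare regions within replicates and pick the one with the higher yield. Her handout should describe it as the richer source of extractable xylanase under the class conditions.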